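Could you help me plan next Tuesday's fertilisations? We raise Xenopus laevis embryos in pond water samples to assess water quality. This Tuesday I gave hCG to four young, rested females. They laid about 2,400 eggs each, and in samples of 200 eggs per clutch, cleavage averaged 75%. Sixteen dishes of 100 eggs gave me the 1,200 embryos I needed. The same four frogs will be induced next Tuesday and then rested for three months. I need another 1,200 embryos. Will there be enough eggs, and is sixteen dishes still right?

You should have enough eggs, but prepare about 25 dishes. The ovary holds oocytes at all stages, so a rested female induced again after seven days lays about as many as before. Any shortfall is more likely to be in fertilisability, which is why repeating sixteen dishes could leave you with only about 800 embryos.

1. List each female's first egg count, N, and cleavage proportion, p.
2. Expect N eggs again, with cleavage of about 0.65 × p. For your group, that means roughly 9,600 eggs and 49% cleavage.
3. For E embryos, inseminate E / (0.65 × p) eggs. Here, 1,200 / 0.49 is nearly 2,500 eggs. If you were already using every egg, you would keep the same dishes per female and add females.
4. Use all four frogs and keep their clutches separate. Both egg number and cleavage vary widely, and a single clutch can fail.
5. Score cleavage early, while you can still fertilise more eggs.

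Treat 0.65 as a cautious planning value. The drop in cleavage is less firmly established than the unchanged yield, and it may be milder. The factor also comes from eggs laid into saline, which usually fertilise less well than squeezed eggs, so applying it to a rate as high as yours is an extrapolation.

Over several cycles, divide your mean second-session cleavage by your mean first-session cleavage, and use that ratio instead. Fertilise eggs from rested females with the same sperm on the same day, so that you can distinguish a re-induction effect from a bad day.

Finally, confirm that your ethical approval covers this schedule. A second ovulation temporarily raises stress hormone levels further, so keep the three-month rest. This advice applies to young, well-fed X. laevis given 500 units of hCG per induction, and does not extend to continuous weekly induction, lifelong use or other species.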